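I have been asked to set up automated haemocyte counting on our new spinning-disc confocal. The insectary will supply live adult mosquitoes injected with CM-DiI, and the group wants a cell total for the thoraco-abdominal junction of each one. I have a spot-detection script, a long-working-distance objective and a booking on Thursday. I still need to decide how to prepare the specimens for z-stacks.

Most people would start with a flat dissected mount, trimmed of muscle. But cutting flight muscle lets it soak up CM-DiI, and I cannot expect optical sectioning or thresholding to recover haemocytes lost against fibres carrying the same dye. I will therefore mount each chilled mosquito whole, wings aside and thorax uncompressed, and promptly collect stacks through its dorsal cuticle. Deep cells may still be missed. To see what cutting costs on this instrument, I will dissect a few afterwards, rescan them and subtract their new totals from the originals.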